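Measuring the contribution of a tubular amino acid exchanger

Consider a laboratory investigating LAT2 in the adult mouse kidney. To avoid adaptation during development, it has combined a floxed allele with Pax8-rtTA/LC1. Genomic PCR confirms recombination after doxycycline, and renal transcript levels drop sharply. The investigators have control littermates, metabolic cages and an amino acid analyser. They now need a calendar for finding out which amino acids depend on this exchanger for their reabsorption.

The calendar must follow the disappearance of protein. Gut epithelium replaces itself within days, whereas tubular cells remain and can carry old transporter for weeks. With a stable protein, expect cortex to have lost perhaps only a third at two weeks, even when little mRNA remains. Testing then can make an important exchanger seem dispensable, so plan on about five weeks.

1. Check the timing in pilot mice at roughly two, four and five weeks. Immunoblot membrane fractions from cortex and medulla separately. Most amino acid reabsorption occurs in cortex, and faster medullary loss can flatter a whole-kidney result. Co-stain sections with a proximal tubule marker such as B0AT1.
2. Calculate depletion as 1 − K/C, where K and C are the normalized protein signals in knockouts and controls. Aim for about 90% in the relevant segment.
3. Supply both genotypes with 2 mg/mL doxycycline in 2% sucrose on days 0–10, and repeat on days 28–30.
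4. Begin isocaloric 18% and 40% casein diets by day 28, matching the groups for age at induction. Spare capacity may keep a leak slight on normal protein, while a high load can make it conspicuous.
5. Accustom the mice to metabolic cages on days 32–34, offering food for 16 hours from lights-off to synchronize feeding.
6. Collect urine on days 35–36, followed by plasma and kidneys. Measure every amino acid in the panel, since substrates of cooperating transporters may also escape. Plasma can stay normal despite heavy urinary loss.
7. Repeat the protein checks in the experimental animals. Keep a later slot and reserve mice in case depletion falls short.

The evidence for this calendar is narrow, resting on LAT4. Neither the shortest adequate wait nor the booster's separate contribution is known. A short-lived protein can be studied sooner if the pilot blots support it.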